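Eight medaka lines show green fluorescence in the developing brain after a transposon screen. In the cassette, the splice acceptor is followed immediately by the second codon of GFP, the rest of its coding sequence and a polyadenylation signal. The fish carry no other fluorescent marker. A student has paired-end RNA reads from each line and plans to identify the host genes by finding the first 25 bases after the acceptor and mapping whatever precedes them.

A trapped message consists of host exons followed by everything downstream of the acceptor actually used. Let the designed exon begin at position a, and the reporter's coding sequence at position r. A cryptic acceptor between them can remove up to r − a bases while leaving the reporter whole. When an IRES or long linker fills that interval, a query placed at a may therefore vanish from a transcript that still yields fluorescence.

Here the acceptor abuts GFP's coding sequence, so r − a = 0. There is no intervening segment to lose, and the student's query already lies in the reporter. The planned search is right.

Reads crossing the junction will contain host sequence followed directly by those 25 bases. The student should check that the query is absent from the medaka genome, collect matches in either orientation with GFP mates, remove the GFP portion and align the rest. Each alignment should end at a host splice donor. Routine flanking PCR then confirms a correctly oriented insertion downstream of that exon.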